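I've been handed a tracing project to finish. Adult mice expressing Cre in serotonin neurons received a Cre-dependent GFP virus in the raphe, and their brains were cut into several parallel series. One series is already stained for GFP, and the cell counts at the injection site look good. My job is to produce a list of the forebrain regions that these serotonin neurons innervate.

I could list everywhere with green fibers, but what do those cell counts actually establish? They describe the population without identifying any particular axon. These vectors can express without Cre, and about two thirds of dorsal raphe neurons aren't serotonergic. If a few of those share a destination, I could report a target that doesn't exist.

So I need evidence from within each field. I'll label a spare series for GFP, serotonin transporter (SERT) and serotonin, then take high-resolution confocal stacks wherever I find tortuous, beaded fibers. A region makes my list only when SERT or serotonin runs along the GFP axons, plane after plane. I'll also record colabeled length over total GFP length, by region and animal.

What about fibers with GFP alone? I'll check that neighboring serotonin axons stained at that depth, then log them separately as unconfirmed. Injected Cre-negative mice will show where leak can appear, but won't settle individual fibers.

How often leak creates a whole false target is unknown. I'll check every field, starting with the sparse and surprising ones.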